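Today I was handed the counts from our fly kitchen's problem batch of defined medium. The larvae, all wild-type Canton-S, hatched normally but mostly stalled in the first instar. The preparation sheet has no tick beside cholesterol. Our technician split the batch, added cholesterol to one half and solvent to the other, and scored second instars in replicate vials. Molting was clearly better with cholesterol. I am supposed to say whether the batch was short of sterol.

Is one molt enough for me to answer this? It would not be if I were locating a defect in larvae with a prothoracic gland knockdown. There, added cholesterol can squeeze a molt out of a generally feeble ecdysone pathway and make an enzyme shortage resemble a supply problem. I would have to follow them to the third instar and compare the precursors with ecdysone.

But these are Canton-S. Nothing has been silenced, and I have no damaged step to locate. The question concerns the food. Flies cannot make their own sterols, the sheet suggests that the sterol was left out, and the two halves of the batch differ only in that ingredient. The straightforward comparison answers what I was asked.

I will calculate the fraction that molted in each vial and report the difference between cholesterol and solvent with a confidence interval, treating vials as replicates. My note will say that the batch was sterol-deficient, most likely through a missed addition. Then I will ask the kitchen to remake it with the full recipe.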